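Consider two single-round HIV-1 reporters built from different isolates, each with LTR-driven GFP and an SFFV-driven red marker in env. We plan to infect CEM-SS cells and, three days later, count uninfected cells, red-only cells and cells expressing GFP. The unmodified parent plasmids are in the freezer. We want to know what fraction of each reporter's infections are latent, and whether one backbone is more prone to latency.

Start with the counts. Among N live cells, let A express GFP and S be red only. Total infection is T = (A + S)/N, the active fraction is a = A/(A + S), and apparent latency is 1 − a. Comparing that last number directly assumes that only the backbone sets it.

However, a cell needs enough Tat to become active. Tat and Rev come from messages whose coding exons are joined across an intron containing much of env. A cassette in that intron can deplete those messages, perhaps by lengthening it. Low Tat then shifts cells from A into S, and low Rev limits output even after stimulation. The colors cannot separate this from natural latency, and neither can adding Tat, which raises activity with downstream cassettes as well. Since laboratories obtain different results, the most important measurement is the RNA from each of our own constructs.

1. Transfect each reporter and its unmodified parent into parallel wells.
2. Extract RNA, treat it with DNase, and include controls without reverse transcriptase, because leftover plasmid also contains gag.
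3. Measure gag, combined spliced tat/rev, tat alone and rev alone by RT-qPCR. A healthy combined signal can hide low rev.
4. For each spliced target, calculate ΔCt = Ct(target) − Ct(gag). With amplification efficiencies near 100%, its level relative to the parent is R = 2^−[ΔCt(reporter) − ΔCt(parent)].
5. Keep the design if R is near one. If R is far below one, move the cassette downstream of the second coding exons and repeat these steps.

The active fraction also depends on T. In unstimulated CEM-SS cells it rises with inoculum, possibly because several proviruses in one cell supply more Tat. This gives the remaining steps.

6. Infect cells with a dilution series of each accepted reporter, in replicate, and plot a against T.
7. Compare the curves where their T values overlap. If one lies consistently lower, conclude that this reporter favors latency in these cells. If they coincide, report no detectable difference.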